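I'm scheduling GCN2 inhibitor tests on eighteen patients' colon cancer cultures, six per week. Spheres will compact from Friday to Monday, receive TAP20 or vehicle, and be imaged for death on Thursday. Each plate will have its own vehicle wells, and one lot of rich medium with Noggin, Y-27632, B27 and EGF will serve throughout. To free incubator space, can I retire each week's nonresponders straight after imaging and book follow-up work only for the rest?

Drift between weeks is what people usually ask about, but your single medium lot and plate-matched vehicles deal with most of that. My concern is that you'll make a final decision from an absence of death while an anti-death agent is present throughout. That arrangement pushes errors towards false negatives, and keeping conditions uniform simply repeats the error each week.

Y-27632 helps dissociated cells survive, but if it stays during dosing it can also eliminate the core death otherwise seen within three days of GCN2 inhibition. You might retire the very cultures you're looking for. It doesn't mask killing in every setting, and experience across labs is mixed, so build the test into your calendar.

On Monday, wash the spheres and give every patient four arms, with drug and vehicle each in the presence and absence of Y-27632. Rich medium is fine for compact spheres. On Thursday, first confirm that withdrawal was tolerated and that size and compaction are comparable. Then compare core death with the appropriate vehicle. A culture that responds only without Y-27632 belongs on your follow-up list.

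Order TP53 genotyping now and put a responsive wild-type control in each batch, because mutant tumours may remain negative either way. Reserve time to show that the drug blocks starvation-induced ATF4 in the remaining nonresponders. Don't substitute a glutamine-starvation killing test, whose outcome differs between labs. Keep each culture until its washout comparison and those checks are complete.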